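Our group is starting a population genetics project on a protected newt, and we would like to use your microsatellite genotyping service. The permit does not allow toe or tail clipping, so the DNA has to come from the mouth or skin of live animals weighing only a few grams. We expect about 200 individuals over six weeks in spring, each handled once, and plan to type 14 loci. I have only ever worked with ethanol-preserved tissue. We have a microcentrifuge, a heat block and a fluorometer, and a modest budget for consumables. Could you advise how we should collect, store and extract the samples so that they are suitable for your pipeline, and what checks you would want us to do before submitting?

I'd recommend mouth swabs, preserved in ethanol and extracted on spin columns. They usually give enough DNA for 14 loci, especially in multiplexes. Skin swabs are gentler but yield less newt DNA and carry more contamination, so keep them for animals too small to swab orally.

Buy fine-tipped flocked swabs, which release cells well, and check that the head fits your smallest animals. Ease the mouth open with a thin, blunt, sterile plastic spatula and roll the swab against the inner cheeks for about ten seconds. Take a second if the permit and animal allow, as you won't get another chance. For skin, rinse the newt and stroke the back and belly firmly but gently about 20 times. Change gloves between animals and disinfect equipment between ponds to avoid spreading chytrid.

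Snap each head into a screw-cap tube of 95 to 100% ethanol, keep it cool and transfer it to −20 °C. Drying with silica gel is a good alternative if carrying ethanol is awkward.

Before extraction, spin the tube to pellet shed cells, remove the ethanol and let the rest evaporate. Digest the swab and pellet together with proteinase K at 56 °C for three hours or overnight, recover the liquid from the swab, and follow a tissue kit protocol. Elute in 50 µL of warm buffer and include a blank in each batch. Salting out is cheaper and works if you validate it first, but I'd avoid Chelex for DNA you need to store.

Measure every extract on the fluorometer. As a working target, aim for at least 20 µL at 5 ng/µL, but flag weaker samples rather than discarding them. The reading includes microbial DNA, so amplification is the real test.

Most usefully, send us 10 to 15 pilot extracts from your first outing so we can confirm that the loci amplify. With the main submission, include concentrations, swab site, blanks and about 10% blind duplicates to estimate allelic dropout.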